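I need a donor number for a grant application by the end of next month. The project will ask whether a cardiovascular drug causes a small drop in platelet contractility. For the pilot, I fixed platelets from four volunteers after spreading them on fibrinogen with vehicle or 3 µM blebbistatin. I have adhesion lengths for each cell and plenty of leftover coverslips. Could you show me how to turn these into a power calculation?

Change the endpoint first. Adhesion length scarcely shifts under weak myosin inhibition, so it would demand needlessly many donors. The effect lies in looser molecular packing. Process your leftover pairs identically, measuring vinculin nanocluster area and localisations per cluster area by STORM, plus actin intensity per bundle width and myosin IIA cluster brightness by STED. Cluster area should grow and the others decline. Choose one primary endpoint beforehand, then base power on the mean and standard deviation of paired donor differences, allowing for a weaker drug effect. Existing evidence is sparse, so verify force loss with microposts.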